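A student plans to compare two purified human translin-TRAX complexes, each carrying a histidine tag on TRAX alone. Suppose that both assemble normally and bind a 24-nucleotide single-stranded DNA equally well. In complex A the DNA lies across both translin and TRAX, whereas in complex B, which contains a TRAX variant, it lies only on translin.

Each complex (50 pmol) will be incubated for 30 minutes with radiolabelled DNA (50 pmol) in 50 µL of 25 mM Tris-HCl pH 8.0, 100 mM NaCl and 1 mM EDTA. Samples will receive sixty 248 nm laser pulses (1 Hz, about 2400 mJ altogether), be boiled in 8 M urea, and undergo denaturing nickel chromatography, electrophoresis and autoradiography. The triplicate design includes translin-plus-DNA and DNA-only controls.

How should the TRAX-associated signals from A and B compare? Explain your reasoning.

Light at 248 nm mainly excites the DNA bases, which react with amino acids touching them. Boiling in urea then separates the subunits, so nickel retains tagged TRAX and whatever is covalently attached to it. Label should therefore appear at the size of TRAX plus roughly 8 kDa only where TRAX contacted DNA.

Sixty intense pulses might conceivably attach DNA to protein that never bound it. However, the excited bases are short-lived, and at 1 µM, encounters between free molecules are rare compared with the continuous contact within a complex. Tris and chloride offer no efficient bridging chemistry, and Tris scavenges diffusing radicals. Each 40 mJ pulse could warm the sample by only about 0.2 °C, so thermal unfolding is also unlikely. Random attachment would have to rival contact crosslinking to erase the difference, and it should fall far short.

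Labelled translin could instead accompany TRAX through the column, either by incomplete dissociation or through a protein-protein photocrosslink. Boiling in 8 M urea should leave little of the former, and the translin-plus-DNA and DNA-only controls reveal direct sticking to the resin. Both species would also migrate differently, with translin-DNA below TRAX-DNA and the covalently joined subunits well above it.

The buffers could also impair capture. EDTA strips nickel, but the sample contains only 50 nmol, against roughly several hundred nanomoles of nickel in even a small resin bed. Hot urea carbamylates amino groups, but leaves the histidine tag functional and should largely spare the crosslinks and radiolabel. Any such losses would affect both complexes alike.

Complex A should therefore give a clear radiolabelled TRAX-DNA band, while B should give little or none at that position. Although B binds DNA equally well, its DNA crosslinks to untagged translin, which is washed away under denaturing conditions.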